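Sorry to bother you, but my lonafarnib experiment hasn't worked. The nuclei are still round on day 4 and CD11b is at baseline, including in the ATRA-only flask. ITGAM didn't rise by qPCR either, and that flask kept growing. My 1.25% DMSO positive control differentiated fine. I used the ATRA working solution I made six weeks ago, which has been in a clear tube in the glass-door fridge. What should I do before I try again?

Your ATRA has almost certainly degraded, so discard that solution and make it fresh. It is sensitive to light and oxygen, and six weeks diluted in a clear tube behind a glass door is ample to spoil it. The DMSO control shows that the cells can differentiate, and since ATRA alone failed, you haven't yet tested lonafarnib's effect on the response.

Under dim light, dissolve powder at 10 mM (3 mg/mL) in anhydrous DMSO. Freeze single-use aliquots in amber or foil-wrapped tubes at minus 80 °C. Dilute on the day with the hood light off, usually to 1 µM final, and discard leftovers. If the powder is old or has also been exposed to light, open a new vial. Keep total DMSO matched across the test flasks, ideally at 0.1% or less.

Before using more lonafarnib, run a small pilot with vehicle, fresh ATRA at 0.1 and 1 µM, and your 1.25% DMSO control. Seed log-phase cells at about 200,000 per mL and keep them below a million. ITGAM should rise within 24 to 48 hours, with CD11b and slower growth evident by days three to four. Nuclear lobulation can take five days or longer, so use the qPCR as your early signal to proceed.

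If fresh ATRA also fails, check the dilution arithmetic and try a new lot, then thaw an earlier passage. Cells can lose retinoid responsiveness while still responding to DMSO.

For the repeat, include vehicle, ATRA alone, lonafarnib alone and the combination, with counts and viability for each. Keep the qPCR and cytospins alongside flow, but call a block only if transcript induction fails too, since lonafarnib inhibits farnesylation and could reduce nuclear segmentation, and possibly surface CD11b, independently of maturation. If ITGAM rises but staining stays low, try washing out the drug at 24 hours and continuing ATRA to see whether CD11b appears. Save a pellet at 24 to 48 hours for an HDJ-2 blot as well. A slower-migrating, unfarnesylated band shows that the lonafarnib worked, which makes even a negative result interpretable.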